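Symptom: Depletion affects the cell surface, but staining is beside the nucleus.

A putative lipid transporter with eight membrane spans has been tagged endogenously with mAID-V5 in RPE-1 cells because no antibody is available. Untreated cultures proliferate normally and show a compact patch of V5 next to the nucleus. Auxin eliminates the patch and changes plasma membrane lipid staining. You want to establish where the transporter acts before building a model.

An image of a degron fusion shows where most of that fusion accumulates, which need not be where the native protein works. The bulk can stall in the Golgi while a barely visible amount arrives and keeps cells healthy. This can occur even at a terminus that accepts short epitopes.

To diagnose it, knock in V5 alone using the original parent, guide and donor design. Co-stain both lines, untreated, for Golgi, endoplasmic reticulum and plasma membrane. Subtract background, then calculate marker-mask signal over total signal for every cell. Look for a difference larger than that between clones, and lengthen exposures to seek faint surface staining.

If the patterns differ, provisionally report the V5-only location and check it with a differently positioned tag. Retain the degron line for removal experiments if degradation is efficient, a degron-free copy rescues and RNA interference reproduces the defect. Include untreated degron and auxin-treated parental samples, because lipids may change before depletion.

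The frequency of this fault in mammalian cells is unknown, so let the comparison decide.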